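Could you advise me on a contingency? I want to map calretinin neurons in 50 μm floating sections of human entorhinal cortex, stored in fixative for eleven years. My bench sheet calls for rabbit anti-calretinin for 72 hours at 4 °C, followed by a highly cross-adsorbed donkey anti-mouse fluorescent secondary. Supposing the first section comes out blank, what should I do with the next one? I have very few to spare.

Change the secondary, preferably before you use any tissue. Your primary was raised in rabbit, and a cross-adsorbed anti-mouse antibody will not detect it. That pairing would leave even perfectly preserved cortex blank, so the result would tell you nothing about the specimen or the calretinin antibody.

There is a circumstance in which old human brain calls for more primary. With properly matched reagents, some antibodies produce only weak or superficial signal after three days, and one or two more 72-hour incubations in fresh solution improve it. On your bench sheet, however, any additional bound primary would go just as undetected as the first dose. You would spend up to six more days and get another empty image.

Get a donkey anti-rabbit secondary with a fluorophore that suits your microscope, and correct the sheet. Then run your standard stain, with a single 72-hour primary incubation, the usual washes and the anti-rabbit secondary, alongside a section with the primary left out.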